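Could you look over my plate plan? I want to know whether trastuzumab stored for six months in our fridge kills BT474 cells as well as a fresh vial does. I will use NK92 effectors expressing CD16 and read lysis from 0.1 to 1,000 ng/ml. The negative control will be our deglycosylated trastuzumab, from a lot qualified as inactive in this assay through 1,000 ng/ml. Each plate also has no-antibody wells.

Your controls are suitable. Deglycosylated trastuzumab needs extra care with primary human CD56+ cells and HER2-rich targets, where a preparation can trigger killing at high doses. Subtracting its signal there makes the parent look too weak.

You are using NK92 cells, however, and this very lot is already shown to be inactive in your assay across your whole range. Run the stored and fresh antibody side by side, subtract no-antibody lysis as usual, and compare the curves. Keep the deglycosylated lot as your negative control.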